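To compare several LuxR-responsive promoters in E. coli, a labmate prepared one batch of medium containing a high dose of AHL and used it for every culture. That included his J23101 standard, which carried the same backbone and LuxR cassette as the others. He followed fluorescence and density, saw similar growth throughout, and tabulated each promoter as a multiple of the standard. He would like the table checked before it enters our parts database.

Rerun the plate with the J23101 standard in medium containing solvent but no AHL, and divide every induced promoter by that culture. His shared medium exposed the standard to LuxR and AHL together, which can suppress J23101 while leaving growth intact. The suppression is promoter-specific, so taking a ratio does not cancel it. His ranking should survive, since all entries share one denominator, but every value could be several times too large.

For the repeat, he should blank-correct fluorescence F and density OD and find the exponential-phase mean of S = (dF/dt)/OD. Each database entry is then S(induced promoter)/S(solvent-only standard), with the standard's LuxR and AHL status recorded beside it. The LuxR cassette should stay, because it matches the burden on the test strains.

This behavior has been characterized in few conditions, so he cannot rescue the old table with a borrowed factor. To see its size, he should add diagnostic J23101 wells with LuxR, AHL, both and neither. An AHL-dependent loss confined to LuxR cells, and absent from a PlacIQ control, points to specific repression.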